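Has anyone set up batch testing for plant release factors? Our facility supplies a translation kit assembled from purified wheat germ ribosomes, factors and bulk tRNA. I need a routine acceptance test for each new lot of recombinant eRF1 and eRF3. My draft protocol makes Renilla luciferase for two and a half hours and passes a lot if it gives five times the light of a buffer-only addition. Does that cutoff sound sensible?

That cutoff could reject perfectly good lots. It assumes that ribosomes without release factors sit at the stop and hold on to the enzyme. Over hours they can apparently misread the stop as a sense codon, making luciferase with a tail, and your blank may be nearly as bright as your sample. Poor recycling of ribosomes can narrow the gap further.

I would pass a lot when it turns the blank's oversized products into protein of the correct length, as well as a trusted lot does.

Start with a construct tagged on the amino end. Find the next stop in frame and the end of the RNA. Each added codon contributes roughly 0.11 kDa, so a 70-codon tail means resolving about 8 kDa.

Run the new lot, the trusted lot, the blank and a mix missing one elongation factor, which marks the real floor. Take a luminescence sample and a Western sample from each. The key comparison is whether the blank has slower bands that good factors suppress. View the lane from top to bottom, since a ladder can pass for poor expression. Use bigger reactions for weak signals, and pull out abundant tagged elongation factor if it bends the bands.

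During validation, incubate some product with RNase A. Tailed protein should stay put, while peptidyl-tRNA drops. Look for the latter on a neutral-pH gel next to a construct known to stall. Also blot a reaction's worth of every wheat-derived stock for both factors, with standards down to about 2% of the working level, because a glowing blank is no proof of contamination. Show the shift on a second protein too, and require that ordinary-stop control before accepting any claim of factor independence in your kit.

If you retain a light specification, graph it linearly and estimate scatter in a pilot. Detecting a difference d takes around 16 × (SD / d)² independent reactions per group, at 80% power and 5% significance.

The support for this comes from a human system at fairly high magnesium, and labs do not all agree. Wheat, a briefer incubation or a limited tRNA pool might give a much darker blank, so try the trusted lot against buffer before fixing your criteria.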